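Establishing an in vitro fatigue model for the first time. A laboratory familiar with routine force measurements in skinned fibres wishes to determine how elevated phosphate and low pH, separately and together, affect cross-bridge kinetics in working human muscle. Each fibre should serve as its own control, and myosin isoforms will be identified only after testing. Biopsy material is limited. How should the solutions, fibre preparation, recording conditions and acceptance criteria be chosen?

Record at 37°C, because cooling overstates the effects on force and can reverse the kinetic response of fast fibres. Both MHC I and IIA fibres tolerate about three minutes of activation there if you limit mechanical damage with fixed ends, a cool first activation and tiny length changes.

Test every fibre in four solutions: control (pH 7.0, 5 mM phosphate), high phosphate (pH 7.0, 30 mM), acid (pH 6.2, 5 mM) and both (pH 6.2, 30 mM). This models severe fatigue, while pH 6.5 better represents ordinary hard exercise. Avoid a phosphate-free control, which exaggerates the effect.

Calculate each recipe separately for 5 mM MgATP, 1 mM free magnesium, 15 mM creatine phosphate and pCa 4.5, matching ionic strength at about 200 mM. Add creatine kinase and 1 mM dithiothreitol. EGTA binds calcium much more weakly in acid, so simply titrating the control won't do. Set pH at the recording temperature, and confirm that pCa 4.0 gives no extra force in the combined solution.

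Store bundles in relaxing solution with 50% glycerol at −20°C and use them within four weeks. Save an offcut for myosin gels in case the fibre is lost. Fix the ends of 2 mm segments with dye-marked glutaraldehyde, clip onto the fixed regions and set sarcomeres to 2.65 µm. Activate once at 15°C, relax, reset sarcomeres, warm over one to two minutes and preactivate in low EGTA.

Randomise the four conditions between brief opening and closing controls. At each plateau, oscillate length by 0.05% at 3 to 200 Hz for about 40 seconds, fitting the complex modulus for force-production and detachment rates. The combined solution should lower force, which is a useful check. Large movements risk damage, so use separate fibres, cooler if necessary, for force redevelopment (ktr: 20% release, restretch after about 20 ms, sampling at 5 kHz or more) and shortening velocity, which is sensitive to acid.

Accept fibres retaining at least 90% of control force, with regular striations, good fits and no slippage, and report exclusions by isoform. Allow roughly 10% for either type, but survival may differ on your rig, so practise on animal fibres, then pilot a few human ones. If losses are much higher, check fixation and handling first. As a last resort, run the full design cooler and compare just control and combined solutions at 37°C.

Start with about 20 fibres per biopsy, aiming for at least five of each main type. Analyse phosphate, pH, isoform and their interactions in a mixed model, with fibres nested within donors.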